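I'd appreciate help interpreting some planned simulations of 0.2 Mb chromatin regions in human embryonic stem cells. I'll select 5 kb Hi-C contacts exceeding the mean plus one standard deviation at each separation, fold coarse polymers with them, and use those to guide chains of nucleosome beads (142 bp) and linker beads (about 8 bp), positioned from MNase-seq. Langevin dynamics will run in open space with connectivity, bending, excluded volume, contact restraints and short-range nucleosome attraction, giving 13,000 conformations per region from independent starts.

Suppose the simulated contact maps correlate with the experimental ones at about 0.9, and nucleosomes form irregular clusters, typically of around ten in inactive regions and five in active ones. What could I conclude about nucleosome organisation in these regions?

The obvious reading is that the measured contacts and nucleosome positions are compatible with chromatin made of irregular clusters, with larger clusters in inactive regions than in active ones.

Could simulating in open space undo that? It would if the lack of a boundary let the chains swell or collapse enough to dictate cluster size. However, a 0.2 Mb region holds roughly a thousand nucleosomes and spans a few hundred nanometres, while a nucleus is around ten micrometres across, so a nuclear wall would hardly touch it. Overall compaction is held by the Hi-C restraints, which come from chromatin in crowded nuclei. Clusters of five to ten nucleosomes cover only about 1–2 kb, where linker lengths and short-range attraction dominate. Missing crowding from neighbouring chromatin might shift the sizes somewhat, but both kinds of region share that omission, and it is unlikely to create a twofold difference.

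The straightforward reading therefore holds. Your ensembles reproduce the contact patterns used to guide them, and predict irregular nucleosome clusters about twice as large in the inactive regions, consistent with tighter local packing there. The 0.9 correlation describes the fit at 5 kb resolution, while the sizes of ten and five are the model's finer-scale predictions, to be reported with your attraction strength and cluster definition.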